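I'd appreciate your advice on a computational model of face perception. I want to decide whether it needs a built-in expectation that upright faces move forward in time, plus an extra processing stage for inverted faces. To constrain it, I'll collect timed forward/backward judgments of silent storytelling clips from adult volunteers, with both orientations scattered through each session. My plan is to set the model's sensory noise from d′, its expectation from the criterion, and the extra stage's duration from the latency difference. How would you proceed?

A quick fit could give your model two permanent mechanisms for effects that don't carry over to another trial order. With orientations scattered together, expect a criterion gap of around 0.3, with upright faces biased toward "forward", and a small delay for inverted faces. With separate blocks, neither is evident. The upright sensitivity advantage, about half a d′ unit, appears in both, so your noise parameter has the firmest footing.

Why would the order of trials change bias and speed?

It isn't established that it does, because practice or differences between the people tested could account for the contrast. If order matters, viewers might link upright with "forward", or use a single threshold during mixed trials but reset it for each block. Switching orientation might cost time. These are possibilities, so don't build any of them in yet.

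Collect the data this way:

1. Randomly divide one pool of volunteers between your mixed session and a session with one block per orientation. Give half the latter group upright faces first and half inverted first.

2. Use the same clips in both orientations and groups, with equal trial counts and common exclusion rules. Make half of each block backward, and accept responses once the clip finishes.

3. Mark clips containing blinks. Those without give poorer sensitivity and more "forward" answers in either session, and the mixed-session delay is clear only for them.

4. For every person and condition, obtain H and F, the proportions of forward and backward clips judged "forward". Using the inverse cumulative normal z, calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.

5. Compare d′, c and log latency across orientations, and each c with zero. Your proposed expectation predicts a negative upright c.

6. Test the session-type-by-orientation interaction. Significance in one group and its absence in the other doesn't demonstrate shrinkage.

Fit the noise difference from d′. Keep a persisting bias or delay as a candidate mechanism, since mixing alone doesn't explain it. If either reliably shrinks, model it as dependent on the task design.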